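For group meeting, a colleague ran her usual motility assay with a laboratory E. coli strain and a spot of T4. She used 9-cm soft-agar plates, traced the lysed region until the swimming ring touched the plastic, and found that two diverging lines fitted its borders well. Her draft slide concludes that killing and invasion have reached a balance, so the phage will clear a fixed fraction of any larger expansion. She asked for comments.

A lysed region retains attractant that living cells would have removed, and this draws the bordering fronts toward each other. Good line fits therefore cannot establish a lasting balance. Farther out, the borders may reunite, with phage persisting in a small patch that moves with the ring.

She should repeat the assay from the corner of a 24-cm plate for two days, claiming steadiness only once gap width plateaus and both speeds agree. Any supporting model needs multiple infection stages and attractant distinct from nutrient, or it may falsely confirm her lines.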